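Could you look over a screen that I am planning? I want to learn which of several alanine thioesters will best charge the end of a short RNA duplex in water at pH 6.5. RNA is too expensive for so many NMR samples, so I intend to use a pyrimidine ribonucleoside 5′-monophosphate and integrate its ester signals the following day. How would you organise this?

Those signals come from acylation of the 2′,3′-diol, which a 5′-monoester strongly hinders with alanine ethyl thioester. A raised diol pKa is the leading explanation, ahead of ion pairing or a changed sugar conformation. RNA's diesters carry no such handicap, so expect your design to undersell your reagents.

Use the unprotected nucleoside, whose 5′-hydroxyl stays almost untouched, at 20 mM with 200 mM free-amine thioester for 18–24 hours. Experience differs across labs, so compare nucleoside, monophosphate and duplex for each new thioester at checked pH. Keep the nucleoside wherever its yields and sites match the duplex, and use RNA elsewhere.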